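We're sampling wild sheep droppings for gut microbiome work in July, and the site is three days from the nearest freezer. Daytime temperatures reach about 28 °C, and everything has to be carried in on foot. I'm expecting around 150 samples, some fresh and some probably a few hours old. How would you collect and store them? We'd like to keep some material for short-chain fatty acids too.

I'd split each dropping between two tubes, with 95% ethanol for DNA and a separate preservative for short-chain fatty acids (SCFAs). Ethanol holds community profiles well for weeks at these temperatures. SCFAs are harder, because fermentation continues after defecation and the acids are volatile.

- Collect from animals you have watched defecate where possible, ideally early in the morning. Use fresh gloves and clean tools, and take the interior of two or three pellets to avoid soil.
- For DNA, break about 0.5 g into 4 ml of undenatured ethanol in an O-ring screw-cap tube and shake well, since intact pellets preserve poorly. DNA/RNA Shield costs more but is easier if you must fly.
- For SCFAs, use only droppings seen being deposited, and preserve them immediately. OMNImet.GUT tubes are designed for ambient transport, but check their time and temperature limits against your trip. A cheaper option is about 1 g in 4 ml of 95% ethanol, in tubes weighed after filling so you can calculate sample mass. Agree the method with the analytical lab first, and tell them not to dry the extracts down untreated.
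- Record time, location, estimated age and moisture. Pellets a few hours old are generally usable for DNA if still moist inside, but include age in the analysis.
- Carry a few blanks of each preservative and open them on site.

Keep the tubes shaded inside a wet cloth bag, then freeze at −80 °C on return. Even with two tubes for all 150 samples, expect only about 3 kg. Use ethanol-proof labels, because leaks erase marker pen.

Before July, trial the method on domestic sheep droppings, comparing immediately frozen portions with preserved ones held at 28 °C for your longest delay, including collecting days. If SCFAs drift, the fallback is a charged dry shipper for a subset, provided someone can carry it. A spare pellet in a sealed, preweighed tube will also give you dry matter for normalising concentrations.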